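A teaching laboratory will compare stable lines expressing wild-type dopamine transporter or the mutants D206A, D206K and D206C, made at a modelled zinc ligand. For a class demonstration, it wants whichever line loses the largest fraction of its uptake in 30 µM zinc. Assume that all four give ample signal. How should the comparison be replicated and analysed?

Model answer: The panel contains replacements that bring new chemistry, and these can change a response without revealing the original residue's job. Thus lysine or cysteine effects beside a silent alanine can make D206 look like a ligand, which it probably isn't. Reports conflict, and anyone claiming that contact should check structures and other candidates.

The mistake, however, arises only when function is used to infer contact. This laboratory wants the suppression itself, which is equally useful whether it comes from a native bond, a new bond or an indirect effect.

An ordinary design will do. Run all four lines together on three separate days, with triplicate wells with and without zinc. Subtract nonspecific uptake, normalise each line to its zinc-free wells, and treat days as the replicates. Choose the line with the greatest reproducible fractional loss.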